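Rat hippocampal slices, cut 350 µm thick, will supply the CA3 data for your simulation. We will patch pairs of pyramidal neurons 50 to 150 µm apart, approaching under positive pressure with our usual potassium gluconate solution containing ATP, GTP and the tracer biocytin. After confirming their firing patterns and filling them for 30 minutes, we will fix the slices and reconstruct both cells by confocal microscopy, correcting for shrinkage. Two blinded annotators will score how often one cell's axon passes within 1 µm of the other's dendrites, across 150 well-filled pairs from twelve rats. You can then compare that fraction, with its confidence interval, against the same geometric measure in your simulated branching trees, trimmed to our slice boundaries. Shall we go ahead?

An axon passing within 1 µm of a dendrite is a purely geometric event, and the simulation will be scored for the same event, so it doesn't matter that many such approaches aren't synapses. But could I be counting an axon that belongs to neither cell? Positive pressure pushes some biocytin into the tissue, where neighbors can take it up. That exposure is brief and diluted, though, while the patched cells are loaded directly for 30 minutes. Stray label should be comparatively faint, and reconstruction ties each scored branch to its parent soma. That continuity also separates the two cells despite their shared tracer.

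What about the ATP that escapes with it? Extracellular ATP attracts microglial processes and can alter synaptic transmission. Would that move the structures being measured? The axons and dendritic shafts were laid down long before slicing, and a brief puff is very unlikely to reroute them across two extensive arbors. Synaptic strength never enters the score.

Could real approaches go missing? Slicing at 350 µm severs many CA3 collaterals, which would badly lower an estimate for the intact brain. Here, however, the simulated trees are trimmed to the same boundaries, so both sides lose those branches. Restricting the analysis to well-filled pairs limits losses from faint axons, and shrinkage correction restores the distance scale. Confocal blur in depth leaves some borderline calls, but a high-aperture objective is adequate for this threshold, and blinding keeps expectations out of those calls.

Are 150 pairs enough? At worst, with a fraction of one half, the standard error is the square root of 0.25 divided by 150, about 0.04, giving an interval of roughly eight percentage points either way. Similarity within rats would widen that somewhat, but with twelve animals it should still expose a substantial mismatch.

I am fairly confident that the measurement and the simulation describe the same quantity with useful precision. Yes, go ahead as planned.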